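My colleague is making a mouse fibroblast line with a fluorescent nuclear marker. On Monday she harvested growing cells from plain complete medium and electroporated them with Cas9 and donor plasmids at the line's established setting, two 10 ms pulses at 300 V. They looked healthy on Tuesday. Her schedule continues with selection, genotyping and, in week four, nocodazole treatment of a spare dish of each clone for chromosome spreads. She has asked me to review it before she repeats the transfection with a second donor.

She should repeat it at 300 V. Nocodazole matters to the choice of voltage when fibroblasts have been arrested in it overnight before they are pulsed. Such cells can become fragile enough for the ordinary program to kill most of them, and something nearer 250 V is then the sensible starting point.

Her cells, however, go into the cuvette straight from plain medium. They meet the drug weeks afterwards, in spare dishes that will be fixed for chromosome counting and never electroporated. The cells being pulsed are thus in the condition for which the program was established, and their appearance on Tuesday agrees with that. Turning the voltage down could reduce DNA delivery for no benefit.

The remaining work can proceed normally. She should select, score editing at about ten days, and confirm each clone by PCR and sequencing across both junctions, since resistance alone does not show correct insertion. Experience with nocodazole differs among labs, so if she ever synchronizes before pulsing, she should check survival against unpulsed cells then.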